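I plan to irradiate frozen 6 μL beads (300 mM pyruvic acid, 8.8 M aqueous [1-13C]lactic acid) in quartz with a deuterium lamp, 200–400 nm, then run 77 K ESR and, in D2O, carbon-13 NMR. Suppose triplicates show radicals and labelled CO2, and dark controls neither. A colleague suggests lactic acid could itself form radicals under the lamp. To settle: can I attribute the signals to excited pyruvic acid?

Photochemistry starts in whichever molecule absorbs the light. Pyruvic acid has a ketone band near 320 nm, where lactic acid is essentially transparent. However, lactic acid's carboxyl group absorbs near 210 nm, and a deuterium lamp is strongest at that end of its range, which quartz transmits. Although the band is weak, 8.8 M lactic acid, a roughly thirtyfold excess, will absorb much of this light within tens of micrometres. Cleavage beside the excited carboxyl group can then give both radicals and labelled CO2.

So I cannot attribute the signals to excited pyruvic acid, because my colleague's route predicts the same observations. The label identifies lactic acid as the carbon source without identifying the absorber, and the dark controls show only that light is needed.

I will add a long-pass filter cutting off near 300 nm, lengthen the exposure as needed, and irradiate matched beads with and without pyruvic acid. If radicals and labelled CO2 then appear only when pyruvic acid is present, the attribution is justified.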